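A Gram stain is meant to show what is growing in a flagged blood culture. If it shows nothing, a Wayson stain offers another look. Yet both can miss yeast, possibly because sparse or clumped cells never reach the slide. Changing the test cannot help when the fault lies in a step you kept.

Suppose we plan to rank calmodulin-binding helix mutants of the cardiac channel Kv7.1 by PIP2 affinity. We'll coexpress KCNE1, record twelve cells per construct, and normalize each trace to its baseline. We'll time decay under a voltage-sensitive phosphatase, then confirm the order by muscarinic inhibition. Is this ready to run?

We have changed the trigger, much as the microbiologist changes the dye, but kept the step of judging binding by lost current. In related Kv7 heteromers, mutants can withstand both triggers while apparently needing extra PIP2, perhaps because lipid exchange slows. For Kv7.1 this is only a suspicion, but our plan could call weak binders strong twice over.

Before running it, add cells with and without PIP5K to boost PIP2. Fix the channel DNA and KCNE1 ratio, check surface expression, and compare absolute current densities using the same strongly activating pulse. A mutant with a greater PIP2 requirement should start below wild type and close the gap with the kinase. Let that comparison set the direction, and present decay and recovery as kinetics.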